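Dear student,

A mass spectrometry search is meant to identify the peptides in a protein digest. It customarily considers only those with at most two uncut sites. Rapid digestion can leave many with more, and these are never scored until someone raises the limit.

Synapse counting has a comparable blind spot. Requiring the scaffold protein gephyrin rejects real inhibitory contacts, particularly small ones and those on cell bodies, and counting more synapses won't remove the bias while the requirement stands. Each method defines some of its targets out of existence.

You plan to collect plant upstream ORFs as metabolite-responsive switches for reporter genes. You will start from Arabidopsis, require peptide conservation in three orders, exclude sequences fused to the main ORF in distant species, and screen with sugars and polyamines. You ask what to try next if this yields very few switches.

I would look first at what was excluded unseen, because a larger search under the same rule will keep missing the same class. Your ban on fusion acts like the cleavage limit, and switches with fused splice variants are your unmarked synapses. You might conclude that switches are scarce after discarding good ones. Even the established S-adenosylmethionine decarboxylase regulator is fused in up to roughly a quarter of homologous transcripts, across diverse flowering plants.

Relax the rule, but let known regulators decide how far, since protein fragments will enter too. Calculate each reject's fused fraction from at least ten transcripts, verify that 0.3 retains the known families, and readmit candidates below it. Those close to the line are still uncertain, so test their native and frameshifted leaders, with and without your metabolites.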